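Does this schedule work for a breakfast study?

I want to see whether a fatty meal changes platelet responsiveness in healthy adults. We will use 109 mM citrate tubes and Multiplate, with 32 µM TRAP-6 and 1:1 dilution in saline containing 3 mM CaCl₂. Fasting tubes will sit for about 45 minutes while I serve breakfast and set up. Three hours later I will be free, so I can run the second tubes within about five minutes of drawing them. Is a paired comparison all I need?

Your fasting tubes wait 45 minutes and your fed tubes wait five, and that alone can produce an apparent meal effect. In citrate with calcium diluent, the five-minute TRAP response is about 30% below the 30-minute response. You could end up crediting breakfast with inhibiting platelets.

Adding calcium sounds as if it should always help citrated blood, and from 30 minutes onward it gives about 20 units more than plain saline. At five minutes, though, it gives about 20 units less. Nobody has pinned down why.

1. Choose one tube type for the whole study. If you can change, take hirudin with plain saline, which gives the highest responses and dips only about 10% early. Use an EDTA tube for counts, since platelets clump roughly ten times more in hirudin. Do not pool hirudin and citrate results.

2. If you keep citrate, start a timer at every draw and test after one fixed delay between 30 and 120 minutes. Dilute 1:1 in 154 mM NaCl with 3 mM CaCl₂ and add your TRAP. Don't settle for 15 minutes, as the behavior between five and 30 is unknown.

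3. If five-minute runs become unavoidable, run both fasting and fed samples at that time in plain 154 mM NaCl, with reference values collected the same way. The saline response is already at its 30-minute level by then.

4. Before adopting that fallback, check it, because diluent temperature or loading order might play a part. Split one citrate tube from each of five or six donors. Run TRAP with both diluents, equally warmed, at five and 30 minutes, swapping channels between donors. If calcium is higher both times, keep it. If saline is higher only early, use saline only when you cannot wait.

Your schedule leaves room to wait, so keep the calcium and give the fed tubes the same 45 minutes as the fasting ones.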